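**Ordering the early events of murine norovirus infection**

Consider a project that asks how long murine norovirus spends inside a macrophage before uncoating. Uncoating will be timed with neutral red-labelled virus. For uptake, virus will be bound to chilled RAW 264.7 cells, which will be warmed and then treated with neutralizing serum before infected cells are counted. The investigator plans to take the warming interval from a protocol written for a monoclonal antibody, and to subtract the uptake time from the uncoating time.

The interval was chosen for a different antibody. This assay measures when antibody stops blocking infection, and that time can depend on the reagent. For a human astrovirus in Caco-2 cells, half-escape takes about twice as long with one serum as with one monoclonal, and lags measured genome release even though uptake must come first. By contrast, most bound infectious human metapneumovirus escapes antiserum within 10 minutes in BEAS-2B cells. Neither pattern can be assumed for norovirus, so the design must accommodate both.

1. Bind virus to untreated cells in the cold and wash. Prepare paired wells for 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes of warming.
2. At each time, give one well serum and its partner medium alone. Hold the serum dilution, exposure time and temperature constant.
3. Count infected cells before secondary spread. Divide each serum count by its partner's count to obtain the escaped fraction.
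4. Inspect time zero. If much infection survives, strengthen or replace the serum, or correct premature warming, and repeat.
5. Make sure that warmed samples lie on both sides of one half. Add earlier times if the first is already above it. Add later times if the last is below it or the curve is still climbing.
6. Interpolate between the flanking times a and b, whose fractions are Fa and Fb: half-time = a + (b − a)(0.5 − Fa)/(Fb − Fa).

A clean time zero shows only that the serum neutralizes bound virus. It does not justify subtracting this half-time from the uncoating time to obtain a residence time inside the cell. For that purpose, chemical or biochemical inactivation of surface virus is the first thing to try, though it has not been shown to give a truer uptake time.

For this project, replace the borrowed interval with the full series, and report serum escape and uncoating as two separate measurements.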